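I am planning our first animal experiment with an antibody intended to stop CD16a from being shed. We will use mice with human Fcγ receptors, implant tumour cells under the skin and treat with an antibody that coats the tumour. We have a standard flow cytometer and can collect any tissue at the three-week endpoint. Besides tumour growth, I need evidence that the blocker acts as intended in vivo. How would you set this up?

Most people would first stain the tumour, since that is where NK cells meet coated targets. Yet tumour NK cells and macrophages can show less CD16a under a combination that inhibits growth. Surface levels depend on synthesis and internalisation as well as cleavage. Receptor engagement and cytokines such as TGF-β may lower them locally, although this is unproven. Make blood NK cells your primary readout.

1. Assign about 7–10 mice each to isotype, opsonising antibody and the combination, ideally adding blocker alone. A workable schedule is 0.1 mg of each antibody on days 5 and 6, then weekly.
2. Confirm that your anti-human CD16 clone does not compete with the blocker.
3. On day 21, collect anticoagulated blood, lyse red cells and stain promptly in the cold.
4. Gate live CD45⁺CD3⁻NK1.1⁺ singlets and exclude myeloid cells. Never define NK cells by CD16, since you would discard those that shed it.
5. Set positivity with a fluorescence-minus-one control, and plot 100 × CD16a⁺ NK cells / all NK cells for each mouse.
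6. Check that the opsonising antibody lowers this value relative to isotype. Rescue requires a loss, which is why blood monocytes may tell you nothing.
7. Test whether the combination exceeds the opsonising antibody alone. This is your evidence of blockade, and low tumour staining does not overturn it.

If blood is unclear, stimulate NK cells with PMA and check that the blocker both preserves surface CD16a and reduces soluble CD16a. Cells with non-cleavable CD16a can reveal whether the blocker itself slightly dims staining.

Support for the tissue contrast is limited to one blocker, model and time point. Cetuximab produces the necessary loss, but other partner antibodies may even raise blood NK CD16a. Pilot your own pairing and estimate both differences before setting acceptance limits.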